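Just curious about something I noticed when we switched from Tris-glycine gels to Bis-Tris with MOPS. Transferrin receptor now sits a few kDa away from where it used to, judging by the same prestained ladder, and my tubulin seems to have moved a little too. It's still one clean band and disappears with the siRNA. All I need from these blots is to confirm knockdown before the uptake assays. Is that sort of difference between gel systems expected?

Yes, that's expected, and a single clean band that disappears with the siRNA is good evidence that you're still looking at transferrin receptor.

The two systems run at different pH with different trailing ions, so proteins migrate slightly differently. Prestained markers are particularly affected because of their attached dyes, so much of the apparent shift is probably the ladder itself, which fits with tubulin moving too. Most manufacturers publish separate apparent sizes for Bis-Tris with MOPS, so use those when labelling your blots.

Keep control and knockdown samples on the same gel, normalise to tubulin as usual and go ahead with the uptake assays. If you cut membranes before probing, leave a little extra margin until you know the new positions.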